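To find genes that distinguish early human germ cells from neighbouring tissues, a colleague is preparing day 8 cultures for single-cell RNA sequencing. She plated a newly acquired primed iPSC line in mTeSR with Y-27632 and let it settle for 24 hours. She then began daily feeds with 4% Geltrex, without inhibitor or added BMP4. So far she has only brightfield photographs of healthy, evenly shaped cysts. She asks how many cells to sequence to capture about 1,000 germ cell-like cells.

The calculation depends on the fraction of germ cell-like cells, and hers is probably near zero. A first matrix overlay at 24 hours yields mainly epiblast-like cysts or amniotic tissue. Sequencing more cells cannot recover an absent population, and adjusting density or gel bed thickness will not restore it. She needs to overlay about 2 hours after seeding, which gives mixed cysts where amnion-like cells induce germ cell fate nearby.

She should stain a spare well and restart as follows.

1. Coat plates with 1% Geltrex at 37°C for at least an hour.
2. Plate single cells at 30,000 cells/cm² in mTeSR plus 10 µM Y-27632. Record the time and incubate at 37°C.
3. Two hours later, gently change to mTeSR with 4% (v/v) Geltrex, mixed cold. Include 10 µM Y-27632, because the cells still need ROCK inhibition.
4. At 24 hours from plating, supply fresh overlay without Y-27632. Repeat daily, always with Geltrex.
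5. Fix spare wells along the way. Look for ISL1-positive cells by 24 hours, SOX17-positive cells lacking ISL1 near 36 hours, and small clusters on day 3.
6. Co-stain TFAP2C, SOX17 and NANOG, since SOX17 alone could indicate endoderm. Divide marker-positive cells by all cells to obtain the yield.

Because her line is new, she should compare overlays at 2, 12 and 24 hours by day 3 marker counts before booking the sequencer. Two hours works in several lines but is not a proven optimum.

She can then divide 1,000 by her measured day 8 fraction. If roughly a fifth of cells are TFAP2C/SOX17 double-positive, as expected with an early overlay, she needs about 5,000 cells passing quality control, plus a margin for uneven recovery. The resulting gene list will describe cells resembling early germ cells, which have not been shown to make gametes.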